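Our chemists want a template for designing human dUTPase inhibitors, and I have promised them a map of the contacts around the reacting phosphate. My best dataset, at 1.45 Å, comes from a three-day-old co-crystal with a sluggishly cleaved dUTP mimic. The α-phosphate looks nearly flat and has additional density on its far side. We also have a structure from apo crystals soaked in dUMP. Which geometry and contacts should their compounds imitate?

First let sister co-crystals react to completion, and use them to define the product. Your flat phosphate could be the average of two opposed tetrahedra, and the soak may be unable to reveal that. Attack inverts the phosphorus, and product born in the site can stay that way, with its new oxygen on the attack axis, even once metal and leaving group are invisible. Added dUMP can relax away from this position, so a mixture built from it fails and the chemists end up copying a shape that was never there.

1. Leave the drops without topping up the mimic. Allow about 3/k for 95% conversion, where k is the observed first-order hydrolysis constant, and harvest at several ages.
2. Accept crystals whose omit maps lack the β- and γ-phosphates but retain a clear monophosphate. Build it starting from a ligand-free model.
3. Refine your original data with tetrahedral substrate at occupancy q and this product at 1 − q, estimating q from the leaving group.

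If the additional density is explained, give the chemists contacts for those two states separately. Pose retention rests on a single enzyme, so superpose your aged and soaked structures. If they agree, either will do.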